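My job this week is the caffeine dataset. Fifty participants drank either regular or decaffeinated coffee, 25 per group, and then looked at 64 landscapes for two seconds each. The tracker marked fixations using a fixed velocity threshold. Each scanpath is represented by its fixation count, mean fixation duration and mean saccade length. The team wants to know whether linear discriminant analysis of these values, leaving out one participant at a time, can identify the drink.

The usual approach is to compute features once, cross-validate and permute the labels. Its flaw is that the permutations treat the features as settled. If those features come from randomly initialized hidden Markov models, another seed can give different values and a different verdict, and I'd have to repeat everything across seeds and report every run.

My features, though, are a count and two averages obtained with a fixed threshold. They'll be the same whenever I compute them. Linear discriminant analysis and leave-one-out splits involve no random start either. The usual approach is therefore right, and I'll run it once.

First, I'll assemble a table of 50 rows and three features for each landscape. That's few enough features for this sample.

Second, I'll hold out each participant in turn, standardize using the other 49 with both drinks pooled, train on them and predict the held-out person. I'll set equal class priors, since removing someone unbalances the training groups. My test statistic will be accuracy averaged over all 64 landscapes.

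Third, I'll shuffle the drink labels 2,000 times, moving all of a person's trials together, and redo that cross-validation for each shuffle. The shuffled scores should sit around 50%. If they're far higher, I'll check whether labels or test data have crept into training.

Fourth, I'll count the shuffled averages at least as large as the real one, add one and divide by 2,001 to get p. I'll report it with the mean, median and empirical chance level. Any test of the median will use the shuffled medians.

Finally, I'll compare the three measures directly between groups, using one average per participant for each. Caffeine could shift fixation duration a little without making individual scanpaths easy to classify.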